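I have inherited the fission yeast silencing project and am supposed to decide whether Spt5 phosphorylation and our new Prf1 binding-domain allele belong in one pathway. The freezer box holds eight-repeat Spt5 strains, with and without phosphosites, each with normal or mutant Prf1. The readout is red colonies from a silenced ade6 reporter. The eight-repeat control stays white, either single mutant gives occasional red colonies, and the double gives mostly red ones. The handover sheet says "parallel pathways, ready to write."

Before writing, I should count the mutations. Native Spt5 has eighteen repeats, so this double is really a triple. The white control shows only that eight repeats suffice when everything else works. Even matching phosphosite phenotypes at both lengths would not tell me what happens once Prf1 is also impaired.

I will order an eighteen-repeat array with every site substituted and put it at the endogenous locus. Then I will plate all eight combinations of length, site and Prf1 genotype in biological replicates. The short, unsubstituted array with mutant Prf1 will show whether truncation alone drives the interaction.

At each length, I will call the single-mutant red fractions a and b. With negligible background, independence predicts a + b − ab, and epistasis predicts about max(a, b). Those values lie close together when red colonies are rare, so I need uncertainty intervals.

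The eighteen-repeat result decides what I write. Epistasis there would support one pathway, with length buffering the combined defect. Evidence for such reversals is narrow, so only these plates can tell me whether our allele shows one.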